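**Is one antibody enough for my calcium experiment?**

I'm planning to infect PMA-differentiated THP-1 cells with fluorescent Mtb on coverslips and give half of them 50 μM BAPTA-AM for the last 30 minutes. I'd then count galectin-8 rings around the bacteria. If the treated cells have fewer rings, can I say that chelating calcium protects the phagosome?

**Best answer:** No. In Mtb-infected THP-1 cells, that dose abolishes galectin-8 recruitment while the phagosomes remain damaged, so your rings will vanish anyway. Galectin-3 still gets there.

Put both antibodies on every coverslip. Count galectin-3-positive phagosomes as damaged in treated and control cells alike, with or without galectin-8. You'll miss some damaged ones, because galectin-3 is less sensitive. Expect its labelling to rise with BAPTA-AM, which doesn't prove extra leakage. Give galectin-8 its own graph as a calcium-dependent response, and draw your damage conclusion from galectin-3.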